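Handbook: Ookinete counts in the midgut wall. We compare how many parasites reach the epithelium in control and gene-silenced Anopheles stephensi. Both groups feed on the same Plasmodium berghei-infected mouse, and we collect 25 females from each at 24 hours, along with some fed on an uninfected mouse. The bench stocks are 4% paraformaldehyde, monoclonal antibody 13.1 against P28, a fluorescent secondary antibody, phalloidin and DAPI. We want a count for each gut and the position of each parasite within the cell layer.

Use the standard fixed epithelial sheet. This preparation can fail when Plasmodium falciparum is stained with anti-Pfs25 clone 32F71, which apparently does not recognise paraformaldehyde-fixed ookinetes and can leave infected guts looking empty. Here the parasite is P. berghei and the antibody is 13.1, which is routinely used on fixed sheets, so that concern does not apply.

1. Dissect the guts in cold PBS and code the samples, so that the scorer does not know the treatment.

2. Dip each gut in 4% paraformaldehyde for about a minute and return it to PBS. This firms the wall for handling.

3. Slit the gut lengthwise and remove the bloodmeal, because blood obscures the epithelium and holds parasites that never reached it.

4. Fix the sheet for one hour at room temperature to preserve cell structure, then wash three times in PBS.

5. Block for one hour in PBS with 1% BSA and 0.1% Triton X-100. The protein reduces background, and the detergent lets antibody reach parasites inside cells.

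6. Incubate with 13.1 at the lot's working dilution overnight at 4 °C, allowing it time to penetrate. Wash three times to remove unbound antibody.

7. Apply the secondary antibody for two hours in the dark. Add phalloidin and DAPI to show cell outlines and nuclei, then wash again.

8. Mount the sheet flat in a known orientation, so that the luminal and basal faces can be distinguished.

9. Collect confocal stacks across the whole sheet, setting the background from the uninfected guts. Follow each parasite through adjacent planes to count it only once, and record it as luminal, within the epithelium or basal.

10. Compare the counts between groups, keeping guts with no parasites in the analysis. Repeat with independent feeds, because infection intensity varies considerably between them.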